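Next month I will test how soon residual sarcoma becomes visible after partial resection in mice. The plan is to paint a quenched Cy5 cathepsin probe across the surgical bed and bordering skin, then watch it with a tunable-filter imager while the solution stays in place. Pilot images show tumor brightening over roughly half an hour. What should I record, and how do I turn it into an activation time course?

Record intact and activated probe separately on tissue, and unmix them as two components. Quenched molecules still emit, sometimes with a different spectral shape. With only one dye reference, a puddle in the surgical bed can resemble residual tumor, and baseline subtraction will miss any puddle that forms later.

Keep settings constant, scanning 630 to 850 nm in 10 nm steps. Before painting, capture each animal's autofluorescence and the empty stage. Immediately after painting, capture skin as your intact standard and compare it with probe in a tube. When tumor peaks, capture it as your activated standard. Correct both standards by subtracting their own tissue backgrounds.

Afterward, solve Signal = a·Activated + u·Intact + b·Tissue + s·Stage for every frame, allowing no negative coefficients. Plot regional totals of a, less their starting values before painting, per unit treated area.

Verify that skin lands in the intact channel and that an inhibitor reduces tumor activation. Improved accuracy over baseline subtraction remains unproven, so run both analyses. If the standards look alike or their coefficients seesaw, keep the simpler analysis with the inhibitor control.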